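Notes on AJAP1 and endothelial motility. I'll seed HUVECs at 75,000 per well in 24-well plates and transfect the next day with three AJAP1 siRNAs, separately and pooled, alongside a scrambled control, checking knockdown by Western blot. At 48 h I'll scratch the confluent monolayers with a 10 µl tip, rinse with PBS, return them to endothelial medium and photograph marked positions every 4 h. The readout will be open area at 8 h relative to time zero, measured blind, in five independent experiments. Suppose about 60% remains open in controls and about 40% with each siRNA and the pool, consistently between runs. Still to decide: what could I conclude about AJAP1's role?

I'll turn the numbers around first. Controls close 40% of the gap and knockdown cells close 60%, so losing AJAP1 makes closure about 1.5 times as fast, assuming similar starting widths.

Could that simply reflect more cells? HUVECs double roughly once a day or more slowly, so eight hours allows at most about a 25% increase, and much less in a confluent, contact-inhibited sheet. Only the difference in division between the groups counts, and that would be smaller still. Early closure comes mostly from edge cells spreading and crawling, so I doubt division could supply 50% more coverage. Knockdown could alter cell number during the preceding 48 hours, but both groups are confluent when scratched, and a crowding difference large enough to matter should show in the time-zero photographs. Death caused by knockdown would tend to slow closure, which is the wrong direction.

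I also wonder about off-target effects. Three separate sequences would all have to accelerate closure by a similar amount for reasons unrelated to AJAP1, which is unlikely. The scrambled control accounts for transfection itself. That control could be unusually harmful, but it would need to lose a third of its normal closure rate, and I have little reason to suspect that if its monolayers look healthy.

Provided the blots confirm knockdown, I would conclude that AJAP1 normally restrains HUVEC migration in this assay, with depletion increasing the area closed at eight hours by about half. I would not need a proliferation blocker to support that reading. The experiment does not tell me whether the cells crawl faster, move more directionally or release their neighbours more easily, nor does it establish a role in angiogenesis in vivo. Tracking individual edge cells would be my next step towards the mechanism.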